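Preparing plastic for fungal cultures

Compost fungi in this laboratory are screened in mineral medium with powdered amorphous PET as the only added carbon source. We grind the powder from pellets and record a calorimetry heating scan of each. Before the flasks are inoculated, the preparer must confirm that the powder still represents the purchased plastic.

Most people would simply compare crystallinity, but grinding can make mobile amorphous PET rigid and less digestible without crystallizing it.

1. Measure the glass-transition step height on the calibrated first heating, because only mobile material contributes. Divide this height (W/g) by the heating rate (K/s) to get ΔCp.

2. Divide ΔCp by 0.405 J/(g·K) for the mobile fraction. Subtract that and fractional crystallinity from one for the rigid fraction.

3. Require all three fractions to match the pellets within measurement uncertainty, since stiffened powder could make capable fungi look inactive.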